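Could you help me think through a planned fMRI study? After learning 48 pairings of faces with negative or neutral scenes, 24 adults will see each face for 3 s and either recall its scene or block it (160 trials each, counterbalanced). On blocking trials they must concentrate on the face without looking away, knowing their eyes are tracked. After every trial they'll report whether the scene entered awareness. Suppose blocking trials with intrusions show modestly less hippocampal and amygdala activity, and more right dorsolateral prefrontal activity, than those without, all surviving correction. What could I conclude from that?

You could conclude that, during attempts to block a memory, intrusions are accompanied by greater right dorsolateral prefrontal engagement and lower hippocampal and amygdala activity. That supports reactive control, in which suppression increases when an unwanted scene breaks through.

The direction makes the result informative. Retrieving a scene ordinarily raises hippocampal activity, and a negative one should, if anything, raise amygdala activity, so remembering alone predicts the opposite of your pattern. People could reduce both responses by looking away from the face, but they are instructed to keep looking and know they are monitored on both kinds of trial, which makes that an unlikely explanation. Both kinds also share the blocking instruction and the rating, and the comparison is within participants. With 160 blocking trials, an intrusion rate of roughly 20-40% would give about 30-65 intrusions per person, a reasonable number for this contrast.

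The contrast is correlational, so describe it as consistent with prefrontal inhibition of memory and emotion regions, without claiming that it establishes which region drives which.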